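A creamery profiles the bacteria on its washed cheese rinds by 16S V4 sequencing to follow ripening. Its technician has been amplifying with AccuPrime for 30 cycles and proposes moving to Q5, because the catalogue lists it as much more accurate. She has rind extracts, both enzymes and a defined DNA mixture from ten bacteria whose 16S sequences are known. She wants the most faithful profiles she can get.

Question 1. Why can the catalogue not settle her choice?

Its figure describes wrong bases. In a mixture, partial copies also prime on other species' genes and become chimeras, and an accurate enzyme can make many of these. Denoising repairs most wrong bases, but many chimeras survive software filtering.

Question 2. What should she measure?

She should sequence the defined mixture and some rind extracts with both enzymes, at 30 cycles and fewer. After generating all two-parent chimeras of the known sequences, she flags mixture reads at least three bases closer to a chimera than to any reference. The chimera percentage is 100 × flagged reads / total reads. Unflagged reads give the base errors before and after denoising, and flagged reads show how much her usual caller misses.

Question 3. What would justify keeping AccuPrime?

She should keep it if it gives clearly fewer chimeras, similar denoised errors and enough product. A severalfold chimera advantage is plausible, but the evidence is limited and may not carry over to her conditions, so her own measurements decide.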